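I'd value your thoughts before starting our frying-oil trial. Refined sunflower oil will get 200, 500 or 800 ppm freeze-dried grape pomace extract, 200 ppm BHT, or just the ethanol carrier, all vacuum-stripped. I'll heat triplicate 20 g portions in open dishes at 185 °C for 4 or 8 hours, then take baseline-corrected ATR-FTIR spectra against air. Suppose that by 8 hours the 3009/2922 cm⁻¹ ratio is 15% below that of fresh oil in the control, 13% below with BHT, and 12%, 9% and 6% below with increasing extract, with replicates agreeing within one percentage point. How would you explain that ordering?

That ordering would mean the extract protects the oil's double bonds in a dose-dependent way, while BHT does little under these conditions.

The 3009 cm⁻¹ band comes from C–H stretching at cis double bonds, and the 2922 cm⁻¹ methylene band is a fairly steady reference. As linoleate oxidizes, isomerizes and polymerizes, the ratio falls. Pomace phenolics slow this by intercepting the radicals that carry the chain reaction, and a larger dose lasts longer. Against the control's 15% drop, your three doses prevent about 20%, 40% and 60% of the change.

Could the additives' own absorbance be propping up the ratio? Both have C–H bands in that region, but even 800 ppm is only 0.08% of the sample, whereas the oil has roughly four or five double bonds per triglyceride. To account for a nine-point gap, the extract would need to absorb roughly a hundred times more strongly than the oil at 3009 cm⁻¹, weight for weight. Aromatic C–H stretches are weak, so that can't explain it. The carrier can't either, since the control gets the same ethanol and stripping.

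BHT's poor showing makes sense when I think about eight hours in an open dish at 185 °C. It is a small, fairly volatile molecule, so much of it will evaporate or be consumed early. The pomace phenolics also degrade with heat, but they are far less volatile and can keep working for longer.

With replicates agreeing within one point, I wouldn't rank 200 ppm extract above BHT on 12% versus 13%, and BHT's advantage over the control is slight. I'd describe the extract as about matching BHT at equal weight and clearly outperforming it at 500 and 800 ppm.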